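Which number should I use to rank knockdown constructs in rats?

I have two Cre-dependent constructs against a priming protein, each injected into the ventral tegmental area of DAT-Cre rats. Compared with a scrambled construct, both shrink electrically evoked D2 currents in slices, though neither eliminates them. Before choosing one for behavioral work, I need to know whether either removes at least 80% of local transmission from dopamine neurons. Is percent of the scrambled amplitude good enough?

Accepted answer: You could reject a good construct that way. Part of an electrically evoked midbrain D2 current comes from norepinephrine fibers, which your constructs leave alone. This creates a floor that barely matters in scrambled controls yet may account for half the response after strong knockdown. That rough size comes from limited evidence in mouse nigra, so measure it in your rats.

In all three groups, take a stable baseline at one train per minute, using a fresh slice for each cell. Then inhibit the fibers with the α2 agonist UK14,304 (1 µM, about eight minutes) and average three plateau responses. Follow with idazoxan (1 µM, about eight minutes), which should bring the current back if the cell has not simply run down.

For each construct, divide the mean amplitude in UK14,304 by the scrambled mean in UK14,304, using per-rat averages. Compare that ratio and its bootstrap interval with your cutoff of 0.20, and show the drug-free ratio too.

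The agonist should remove similar picoamperes in every group. If it removes equal percentages, suspect rundown or an action on the dopamine neurons themselves.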